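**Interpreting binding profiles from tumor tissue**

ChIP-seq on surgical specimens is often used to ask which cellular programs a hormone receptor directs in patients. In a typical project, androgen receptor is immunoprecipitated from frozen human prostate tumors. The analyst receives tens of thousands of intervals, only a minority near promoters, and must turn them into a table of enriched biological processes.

Assign promoter peaks, those within 5 kb of a start site, by proximity. For distal peaks, use pooled contact and activity-correlation links, since enhancers can bypass nearby genes. Preserve the enhancers' original limits, because enlarging them to 1 kb seldom helps and often harms.

Above all, assign each unlinked peak to its nearest gene. Link catalogs have large gaps, so an analysis confined to them sacrifices enough signal to cancel their benefit. Once every peak has a gene, apply an enrichment test that corrects for assigned sequence length.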